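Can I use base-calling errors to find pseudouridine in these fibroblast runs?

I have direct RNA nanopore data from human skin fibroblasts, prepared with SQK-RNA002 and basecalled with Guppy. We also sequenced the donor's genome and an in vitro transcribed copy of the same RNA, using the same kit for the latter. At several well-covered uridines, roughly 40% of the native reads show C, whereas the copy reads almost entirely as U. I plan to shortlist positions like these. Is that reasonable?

The usual approach is to look for excess U-to-C miscalls, and its flaw is that it depends on the chemistry and basecaller making that error. RNA004 basecalling largely removes the error, so a mismatch requirement there can reject fully modified sites. For such data you would use Dorado's modified fraction minus the background for the same 9-mer.

Your libraries are RNA002, however, where the miscall is the established signal. Go ahead with your plan, and don't import the RNA004 scoring.

At each adequately covered uridine, calculate C/(C + U) in the native sample and in the identically processed copy. Shortlist positions where the native fraction is clearly higher, allowing for read depth and the number of positions tested. Use the donor genome to remove variants, and inspect the alignments for mismapping. Don't read 40% mismatch as 40% occupancy, because the miscall rate depends on sequence context.

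Labs have had mixed results with nanopore pseudouridine calling, so check the sites that matter by chemical mapping or with matched modified and unmodified oligonucleotides.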